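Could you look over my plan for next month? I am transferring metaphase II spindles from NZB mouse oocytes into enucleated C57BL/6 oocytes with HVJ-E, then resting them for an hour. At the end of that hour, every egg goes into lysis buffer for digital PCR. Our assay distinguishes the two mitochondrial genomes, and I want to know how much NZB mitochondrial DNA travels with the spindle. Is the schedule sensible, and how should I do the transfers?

Your schedule is fine. I would question that hour if ICSI came next, because aspiration and fusion can activate eggs and let them reach anaphase without sperm. In that setting, injecting the intact recipient and transferring at once can preserve fertilization. Your eggs are lysed without being fertilized, and the mitochondria they received are the same whether or not meiosis resumes. Go ahead as follows.

1. Place a small batch in about 2.5 µM cytochalasin B for 5–10 minutes.
2. Enucleate the C57BL/6 recipients using a pipette with a 15 µm bore.
3. Draw out each NZB spindle using a 12 µm bore.
4. Carry the karyoplast into 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium mixed 5:3:2. Ease the cytoplasm on one side out of the tip, swing it off, and repeat on the other side without tearing the membrane.
5. Straight away, give half the karyoplast 40–60 seconds in HVJ-E. Slide it beneath the zona and maintain contact with the egg membrane for 3–5 minutes.
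6. Wash well, rest the eggs as planned, and confirm fusion before lysing them individually.
7. For each egg, calculate carryover as NZB copies divided by the sum of NZB and C57BL/6 copies.

Spend your practice time on steps 3 and 4, because the cytoplasm around the spindle determines your result. A fine pipette combined with trimming can cut carryover severalfold, to roughly one percent. Run untouched eggs of each strain and a no-template control so that you can distinguish low carryover from assay background.

Should you later want embryos, revisit the timing. Experience with injecting first is mixed among labs, so check it against transferring first in your own strains, using eggs of the same age on the same day.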